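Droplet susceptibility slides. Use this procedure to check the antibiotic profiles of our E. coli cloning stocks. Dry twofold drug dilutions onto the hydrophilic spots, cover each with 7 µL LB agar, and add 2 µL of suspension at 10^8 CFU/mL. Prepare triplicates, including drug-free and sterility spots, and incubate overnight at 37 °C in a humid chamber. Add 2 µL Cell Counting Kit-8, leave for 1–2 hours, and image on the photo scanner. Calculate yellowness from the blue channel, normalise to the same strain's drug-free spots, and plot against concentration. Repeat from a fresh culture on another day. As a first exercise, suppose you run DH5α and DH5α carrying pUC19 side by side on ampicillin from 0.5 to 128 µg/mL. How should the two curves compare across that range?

The curves should separate clearly. Plain DH5α should start near 100% of its drug-free signal, fall steeply at roughly 2–8 µg/mL, and stay at a low baseline above that. DH5α carrying pUC19 should stay near 100% through 128 µg/mL, so record its MIC as greater than 128 µg/mL.

The difference comes from the β-lactamase encoded by pUC19. At this plasmid's high copy number, cells make enough enzyme to grow well beyond the 100 µg/mL used for routine selection. Plain DH5α lacks that protection and stops growing once ampicillin blocks cell wall synthesis. Wherever cells have grown overnight, their metabolism reduces the kit's WST-8 to an orange-yellow formazan, which absorbs blue light.

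LB agar is itself yellowish, so could an inhibited spot be scored as alive? Its colour would have to rival that of the formazan, and a droplet roughly a millimetre thick has only a faint tint. Unreacted dye is also pale, and both are present equally at every concentration. Bacterial mass adds appreciably to the image only where cells have grown. Background may therefore hold the bottom of the curve a little above zero, at about the level of the sterility spots, but it will not move the drop or make the strains look alike.

Read the DH5α MIC as the lowest concentration at that baseline, and expect the second day's value to agree within about one twofold step.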